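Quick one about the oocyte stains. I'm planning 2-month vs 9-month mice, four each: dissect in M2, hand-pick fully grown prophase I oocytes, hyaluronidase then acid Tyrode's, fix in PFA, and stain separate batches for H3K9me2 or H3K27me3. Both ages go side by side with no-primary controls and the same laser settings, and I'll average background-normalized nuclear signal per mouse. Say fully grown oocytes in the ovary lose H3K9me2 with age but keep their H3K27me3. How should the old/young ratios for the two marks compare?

Let's follow an oocyte from the ovary to the microscope and ask where an age difference could be added or lost. First we hand-pick, which excludes small and degenerating cells. That would matter if we were making a claim about all oocytes, but our question concerns fully grown ones, and nine-month ovaries still supply those. The mix of surrounded and non-surrounded nucleolus configurations could differ somewhat with age, but it would take a large shift, affecting the two marks differently, to erase the contrast. We can check that with a DNA counterstain.

Next come hyaluronidase and acid Tyrode's. These act briefly on the cumulus matrix and zona, whereas our marks are covalent modifications inside the nucleus. To mislead us, the washes would have to alter one methyl mark within minutes, and do so differently in the two ages. That is unlikely with side-by-side handling. We should simply fix promptly and confirm that the germinal vesicle is intact.

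Finally, the antibodies will differ in brightness, but we divide old by young within each mark, so that factor cancels as long as the images aren't saturated.

So we expect an old/young ratio below one for H3K9me2 and close to one for H3K27me3. The size of the H3K9me2 drop will only approximate the molecular loss, but the planned comparison should show the selective decline.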